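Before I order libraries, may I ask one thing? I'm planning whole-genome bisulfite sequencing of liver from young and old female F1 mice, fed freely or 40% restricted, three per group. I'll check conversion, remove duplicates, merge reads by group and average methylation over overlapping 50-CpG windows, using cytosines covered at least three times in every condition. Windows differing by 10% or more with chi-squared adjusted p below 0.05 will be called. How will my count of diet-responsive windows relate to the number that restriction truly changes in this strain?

Let's begin with what we measure: the fraction of reads resisting conversion, averaged over cells, three mice and 50 CpGs. Chi-squared treats those calls as independent, so its p value describes read sampling and ignores variation between animals.

Could one unusual mouse create a hit? With equal coverage, it must differ by about 30 percentage points across the window to move its pool by ten. That is unusual in genetically identical, same-sex F1 mice, particularly over windows typically spanning kilobases, although an old liver with a tumour could do it.

Now suppose diet did nothing. If animals vary by roughly two or three points per window, our group difference has a biological standard deviation of about two points. Ten is well outside that. Read sampling adds noise, but the adjusted test largely handles it. We would expect some calls at unusually variable loci, rather than widespread differences.

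Cell composition could also give a signal, since restriction may reduce immune infiltration in old liver. But even where two cell types differ completely in methylation, we need a ten-point shift in their share of the DNA. That is mainly a concern in visibly diseased livers.

What hides a signal is more substantial. A 30-point change at ten CpGs becomes six points across our window and fails the cutoff. Small, broad changes fail too, and near minimum coverage, roughly 150 calls per group, even a true ten-point change will miss significance.

So our count will most likely underestimate the windows that restriction truly changes, capturing a mostly real subset with large, broad effects. We should merge overlapping hits before counting regions, since one locus can be called repeatedly. The design is reasonable for that purpose. Let's order individually barcoded libraries, so we can confirm that hits hold across mice and compare the count with shuffled diet labels.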